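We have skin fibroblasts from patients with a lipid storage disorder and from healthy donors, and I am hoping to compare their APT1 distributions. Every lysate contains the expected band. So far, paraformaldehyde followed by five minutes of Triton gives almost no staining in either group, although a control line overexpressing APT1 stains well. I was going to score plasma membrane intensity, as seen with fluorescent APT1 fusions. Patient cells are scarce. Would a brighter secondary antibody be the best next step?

Replace Triton with denaturing antigen retrieval, starting with spare healthy-donor cells. Immerse fixed, quenched glass coverslips for 30 minutes in 10 mM Tris base, 1 mM EDTA and 5% SDS (pH 9.0), then heat them, still covered, at 95°C for 5 minutes. After cooling, remove the detergent with three or more PBS washes. Block in 0.5% BSA overnight, then use 30-minute antibody incubations, each followed by three washes.

A brighter secondary cannot help if the primary cannot reach its epitope, which is the likely trouble. Your overexpressing line may stain through sheer abundance.

Plan to score overlap with TOM20. Endogenous APT1 is predominantly mitochondrial, and the surface pattern appears to depend on the fluorescent tag.

Reports from different labs conflict, so establish this in fibroblasts before spending patient material. Process control and LYPLA1 knockdown cells both ways, choose the treatment with depletion-sensitive staining, and check cell retention and mitochondrial shape. Confirm any patient difference by fractionation, especially a cytosolic one, since hot SDS may remove soluble protein.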